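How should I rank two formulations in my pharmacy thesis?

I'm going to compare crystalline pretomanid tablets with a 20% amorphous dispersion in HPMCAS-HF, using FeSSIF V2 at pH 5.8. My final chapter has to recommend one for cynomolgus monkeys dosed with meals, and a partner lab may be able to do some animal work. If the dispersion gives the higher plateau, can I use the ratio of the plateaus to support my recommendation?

That ratio depends on pH. The dispersion supersaturates at 5.8 but only roughly matches crystalline solubility at 5.0–5.5, while crystalline release stays constant. Fed cynomolgus intestines reportedly run from 5 to 6, so your single ratio would flatter the dispersion.

Test both at pH 5.0, 5.5, 5.8 and 6.0, and plot dissolved concentration divided by crystalline solubility. Food delays and tends to reduce this dispersion's exposure in monkeys, although nobody has shown that intestinal pH is responsible. Follow any drop with matched fed/fasted dosing at your partner lab, and rank the formulations on fed exposure.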